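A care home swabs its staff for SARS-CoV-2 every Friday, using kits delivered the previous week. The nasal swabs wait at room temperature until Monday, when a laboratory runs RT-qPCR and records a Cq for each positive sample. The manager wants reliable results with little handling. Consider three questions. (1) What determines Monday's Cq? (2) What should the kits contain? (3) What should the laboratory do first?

(1) Each Cq arises from the RNA that was collected and then survived a weekend among nasal RNases. Nothing added on Monday reverses that damage.

(2) They should already hold 1 mL of nuclease-free water with 0.4 mg/mL proteinase K. The enzyme remains usable for roughly two weeks on the shelf and protects RNA for about three days. Evidence is limited, so verify this with paired swabs.

(3) It should warm the tubes without opening them, for 30 minutes at 37°C and then 30 at 75°C, presuming them infectious until inactivation is validated.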